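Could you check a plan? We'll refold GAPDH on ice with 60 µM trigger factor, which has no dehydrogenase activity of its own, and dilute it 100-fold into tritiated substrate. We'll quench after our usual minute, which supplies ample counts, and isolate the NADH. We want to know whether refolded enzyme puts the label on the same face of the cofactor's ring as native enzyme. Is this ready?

Background catalysis is the obvious worry, but your chaperone preparation has none. The short window catches my eye, because stopping early shortchanges slow starters. The oxidative burst in horse blood, for instance, is underestimated when timed as for other mammals. Your reaction may well lag too, since trigger factor rebinds nearly folded subunits and holds up their assembly. A yield measurement would need the steepest linear slope after that lag.

But you are asking where the label goes. Delayed assembly changes how many tetramers are working, without changing which face of the ring their active sites present to the substrate. You have enough product to analyse, so quench at one minute as planned.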